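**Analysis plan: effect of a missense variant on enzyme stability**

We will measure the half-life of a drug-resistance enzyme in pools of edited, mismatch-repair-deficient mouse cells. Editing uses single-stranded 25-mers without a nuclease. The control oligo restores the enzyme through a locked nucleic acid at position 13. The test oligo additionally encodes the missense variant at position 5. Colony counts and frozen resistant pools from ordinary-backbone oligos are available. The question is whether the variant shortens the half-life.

**Pool composition.** Resistance does not establish that a cell carries the variant. An endonuclease apparently trims the annealed oligo's 5′ arm, so only about a tenth of the existing test pool may have it. Comparing the frozen pools could make a destabilising variant look harmless.

**Redesign.** We will remake both oligos with phosphorothioates at linkages 5–6, 6–7 and 7–8, directly 3′ of the variant site, leaving all others as phosphodiesters. This should bring retention to around nine in ten. Terminal protection is rejected because cleavage occurs internally. A block spanning positions 8 to 11 is rejected because a cut can still separate it from the variant, losing about half.

**Verification.** Support for this design is limited to one locus and one position. We will run plain and protected test oligos together, recording resistant colonies per cell, the fraction p with both changes, and their product.

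**Primary comparison.** Half-lives will be compared in sequence-confirmed clones, five per genotype. If p is at least 0.7, sequencing ten test colonies supplies five with 95% probability.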